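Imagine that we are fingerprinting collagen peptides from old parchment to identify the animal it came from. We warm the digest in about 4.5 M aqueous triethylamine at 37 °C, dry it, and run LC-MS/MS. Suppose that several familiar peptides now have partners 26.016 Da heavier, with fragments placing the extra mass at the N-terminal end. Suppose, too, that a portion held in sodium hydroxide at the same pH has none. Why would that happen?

It is tempting to see centuries of damage here, but the second portion is just as old. Look at the reagent. Triethylamine, even freshly distilled, contains a trace of acetaldehyde, and a trace in a molar reagent can outnumber a dilute peptide. The aldehyde condenses with the peptide, water leaves, and 26.016 Da remains through drying and acidic chromatography. That is established for protein digests and purified peptide, and our control points the same way for parchment. What remains open is the structure, which may be a Schiff base or a ring called an imidazolidinone.

Our well-matched unmodified spectra still give valid identifications, although their signals may be weaker. If we need cleaner data, we mix 179 μmol triethylamine with 12 μmol n-propylamine and water to about 40 μL, allow 20 minutes at room temperature, and add 2 nmol peptide. This prevents detectable adduct on angiotensin II. For collagen, we must search N-termini and lysines again to see whether the dose was enough. So keep the species identification, and do not report these partners as signs of age.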